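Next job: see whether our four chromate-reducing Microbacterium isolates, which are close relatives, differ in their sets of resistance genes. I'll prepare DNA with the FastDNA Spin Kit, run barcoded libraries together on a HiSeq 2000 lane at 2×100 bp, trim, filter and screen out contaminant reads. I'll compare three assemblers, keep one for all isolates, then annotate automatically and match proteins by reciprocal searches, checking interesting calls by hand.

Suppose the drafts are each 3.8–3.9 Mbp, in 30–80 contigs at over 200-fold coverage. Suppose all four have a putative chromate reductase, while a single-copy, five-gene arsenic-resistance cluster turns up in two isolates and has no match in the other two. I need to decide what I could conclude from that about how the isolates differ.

Let's start with what this workflow needs: cells that break open, DNA that sequences fairly evenly, and genes unique enough to assemble from short reads. Microbacterium has a tough Gram-positive wall, but the FastDNA kit uses bead beating, and our assemblies show that we recovered plenty of DNA.

The less standard property is its GC content of roughly 70%. Library amplification can underrepresent very GC-rich stretches, so could we have lost the cluster in a gap? We would need to lose several kilobases, leaving no recognizable piece of five genes, in two isolates, while recovering it in two close relatives on the same lane. With over 200-fold coverage, only 30–80 contigs and similar genome sizes, that is unlikely. The cluster is also single-copy, so repeat collapse is a poor explanation, although repeats flanking it could break contigs nearby.

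We also rely on filtering and annotation treating acquired genes fairly. A cluster with unusual composition could be discarded as contamination, or its proteins could go uncalled. Again, the same pipeline kept it twice, and it is unlikely to miss all five genes elsewhere. We can settle this during the hand check by mapping the unfiltered reads from each isolate to the cluster. We expect roughly genome-level depth in the two carriers and essentially none in the others, allowing for a few misassigned barcodes. A contig joining the flanking genes without the cluster would be further support.

So we can conclude that these close relatives differ in resistance gene content: all four encode a putative chromate reductase, and two carry an arsenic-resistance cluster that the others lack. Whether the carriers tolerate more arsenic needs arsenite and arsenate growth tests, and the reductase remains a candidate for the shared chromate reduction. Presence and absence alone won't tell us whether the cluster was gained or lost.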